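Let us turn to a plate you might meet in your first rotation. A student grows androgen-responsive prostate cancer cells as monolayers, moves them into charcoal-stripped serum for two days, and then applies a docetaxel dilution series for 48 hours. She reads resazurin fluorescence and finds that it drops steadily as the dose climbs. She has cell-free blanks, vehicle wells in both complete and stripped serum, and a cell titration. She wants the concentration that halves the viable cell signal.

Can she take fluorescence as a stand-in for cell number? Remember that the signal is the number of cells multiplied by the dye reduced per cell. With abiraterone acetate or enzalutamide, androgen-deprived monolayers can grow brighter while their DNA and ATP stay level or slip a little. For those drugs, we rely on DNA or counts.

Her drug, though, is docetaxel, a taxane that acts on microtubules. With docetaxel, fluorescence and DNA fall together, and resazurin remains a useful proxy. She can go ahead with the ordinary analysis.

First, she looks at her titration to confirm that the vehicle wells lie within the linear range. If they were saturated, she would miss the first part of the decline. For monolayers, 3% reagent for two hours is a sensible starting point.

Second, she checks that the cell-free wells are low and even, and subtracts that background from every reading.

Third, she takes the stripped-serum vehicle as her reference. This is the choice that matters most here. Stripping lowers the signal on its own, so using the complete-serum wells would credit docetaxel with the effect of changing the serum.

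Fourth, she calculates percent of control as 100 × (treated − blank) / (stripped vehicle − blank).

Fifth, she plots those values against log concentration, fits a four-parameter logistic curve, and reads off where it crosses 50 percent, making sure that her doses bracket that point.

Finally, she looks at the wells under the microscope and repeats the experiment with independent cultures to get an uncertainty for her estimate.

She can then report that docetaxel lowers viable cell number relative to vehicle, and give the concentration that halves it. To say that the cells died, she would add a death assay, since arrested division also leaves fewer cells. For the question she asked, the falling curve means what it appears to mean.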